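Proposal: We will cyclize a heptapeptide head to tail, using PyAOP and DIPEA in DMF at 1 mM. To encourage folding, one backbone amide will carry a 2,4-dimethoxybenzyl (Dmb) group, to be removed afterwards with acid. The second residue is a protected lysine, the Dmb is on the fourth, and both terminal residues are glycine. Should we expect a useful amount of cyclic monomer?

Review: You are adding a large substituent to a chain whose ends must meet. Such a group can favour a folded shape, but if it adjoins a reacting atom it may also block the approach. In 12-membered lysine lactams closed by phosphonate olefination, Dmb on the amide beside the aldehyde can prevent closure, probably for that reason, and so it belongs on the distant lysine ε-nitrogen.

That obstruction requires proximity, and your Dmb is three residues from either terminus. The amine and the activated carboxyl both belong to unhindered glycines. This is the established use of backbone alkylation, which makes a cis amide more accessible and helps the chain turn. I would expect useful cyclization, although the exact yield depends on the peptide. Keep Dmb on the fourth residue and run the closure as proposed.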